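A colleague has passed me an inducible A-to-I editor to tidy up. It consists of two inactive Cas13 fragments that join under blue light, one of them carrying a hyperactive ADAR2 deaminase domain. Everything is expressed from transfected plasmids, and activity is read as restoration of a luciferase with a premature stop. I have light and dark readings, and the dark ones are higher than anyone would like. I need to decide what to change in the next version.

Most people would shorten the guide first, reasoning that it anneals to the target and attracts editing. That probably removes little. The deaminase stays active in darkness, and at high expression it can restore the reporter with no guide at all. A shorter spacer might simply weaken my light signal.

So I will build up the system one part at a time, with equal deaminase expression and a control luciferase on the reporter plasmid. I will read the reporter alone, add the deaminase-bearing fragment, add the guide, and finally add the other fragment in darkness. The three successive increases roughly represent unguided editing, the guide's effect and spontaneous reassembly.

If the first increase is largest, I will compare wild-type ADAR2 with the hyperactive variants and keep the best light-to-dark ratio that gives adequate editing. E488Q/T490A gets no presumption of being quiet, because it tends to raise both signals. Spacer tuning follows that choice. The evidence for this ordering is narrow, so if another increase is largest, I will address it first.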